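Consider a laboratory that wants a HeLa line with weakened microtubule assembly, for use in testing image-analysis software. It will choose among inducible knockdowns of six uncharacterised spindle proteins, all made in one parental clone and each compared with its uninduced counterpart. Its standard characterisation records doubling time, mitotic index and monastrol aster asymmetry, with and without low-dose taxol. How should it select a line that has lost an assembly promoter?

Variation between lines is a natural concern, but each has its own uninduced control.

The task is to sort perturbations by sign, and the available measurements record only their downstream consequences. When departures on either side of normal can end in the same abnormality, sorting by that abnormality puts opposites in one bin.

In this case the bin is taxol-rescued asymmetry. Because it is associated with faster plus-end growth, the laboratory might discard every line that shows it as having lost an inhibitor. Depleting an assembly promoter can give the same picture, so the very line required might be thrown away. The mechanism is unknown, the evidence is limited, and other laboratories' results are mixed. Each candidate therefore needs checking.

Keep the lines with rescued asymmetry, labelled as affecting spindle microtubule dynamics in an undetermined direction, and select by independent tests. Chill induced and uninduced cells on ice for an hour, add warm medium, and fix a time course. Measure prometaphase spindle volume from z-stacks, including time zero, since surviving polymer can give recovery a head start. Shortlist lines that regrow slowly. Purify their target proteins and test each at 1 µM with 1 mM GTP at 37 °C, using 2.5–5 µM tubulin at a concentration where buffer and BSA controls stay unassembled. Choose a slowly recovering line whose protein produces microtubules visible by microscopy.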